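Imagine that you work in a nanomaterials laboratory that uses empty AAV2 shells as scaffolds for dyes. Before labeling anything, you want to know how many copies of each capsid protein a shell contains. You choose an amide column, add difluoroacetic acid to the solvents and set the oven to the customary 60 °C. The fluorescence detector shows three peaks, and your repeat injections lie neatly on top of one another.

What have you shown? You have shown that the instrument repeats itself. This column holds proteins in a water-rich layer, and warmth loosens that hold, letting VP1 spill under VP2. Your VP1:VP2 ratio may come out near half of what a clean separation gives, with the wrong protein in the lead.

So turn the oven down to about 25 °C, keep the gradient shallow and wait for the later peaks. Evidence across columns is limited, so confirm that the signal between those two returns nearly to baseline before you integrate.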